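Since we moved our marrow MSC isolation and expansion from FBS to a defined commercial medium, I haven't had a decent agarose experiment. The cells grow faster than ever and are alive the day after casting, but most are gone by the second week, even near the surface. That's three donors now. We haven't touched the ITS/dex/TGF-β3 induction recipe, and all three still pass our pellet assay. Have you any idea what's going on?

My best bet is that your induction medium no longer supports these cells once they are dispersed. Marrow MSCs isolated and expanded without serum can die in agarose in an ITS medium that works well for pellets. Lost cell contact and anchorage may be why, though the mechanism is unsettled. Death near the surface argues against diffusion limits, and good early viability against casting damage.

I'd consider these causes, in order:

1. The cells still need something in the expansion medium. Add it at 5% to your induction medium from casting and at every feed. With SPE-IV, this can preserve viability and still permit differentiation. The dose is only a starting point, so titrate around it if yours is another medium.

2. The cells lack attachment. Blend in neutralised collagen I at about 0.5 to 1 mg/mL, or embed aggregates of 50 to 200 cells formed overnight in microwells.

3. The induction medium gives too little protection. If your recipe lacks them, add 1.25 mg/mL albumin with linoleic acid, as in ITS+, and 1 mM pyruvate to limit oxidative stress. These may not replace the expansion medium, whose protective ingredient is unknown.

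To separate these, split one donor between defined medium and FBS for the last passage or two. Cast both in plain agarose at the same density, ideally about 20 million cells/mL. With the defined-medium cells, add 5% expansion medium, collagen and aggregate arms, plus albumin and pyruvate if missing. Run live/dead staining on undigested gels on days 1, 7 and 14, with DNA content, since vanished cells make percentage viability look better than it is. Check collagen II at day 21, when it may still be intracellular.

Rescue by collagen or aggregates points to anchorage, while rescue by supplements points to soluble support. FBS rescue shows that the expansion effect is reversible. If it fails, isolation may have selected a different population, so include an old FBS-isolated vial if you have one.

The fallback is isolating and expanding in FBS again or, if you must stay serum-free, using fibrin or RGD-alginate. Qualify future media with a two-week gel test, since your pellet assay misses this problem.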